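Seeing embryonic neurons spread evenly over stripes of a guidance protein, a hasty reader would say that they cannot sense it, especially when neighbouring neurons avoid those stripes. Yet at five times the coating concentration, the first population collects on them. The lower dose probably signals too weakly to halt these cells.

The same reader might decide that mouse immune cells lack the protein LRRK2, since an antibody stain that works in human cells can give only background. The protein is there, probably in smaller amounts. Each mistake treats success on a strong responder as proof that a test is adequate for a weaker one.

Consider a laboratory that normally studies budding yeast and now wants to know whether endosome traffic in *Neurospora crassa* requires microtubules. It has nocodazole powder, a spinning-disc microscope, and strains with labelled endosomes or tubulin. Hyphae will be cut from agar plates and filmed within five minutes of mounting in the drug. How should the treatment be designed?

A familiar reagent is moving to an unfamiliar target, and its customary strength will tend to move with it, although the threshold for an effect may not. Yeast is the strong responder here. If its usual 50 µM spares *Neurospora* bundles, continuing traffic could be wrongly judged independent of them. Unlike the mouse stain, this would be a shortfall in the treatment itself, so dose is the thing to vary.

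There is a specific ground for suspicion. Another filamentous fungus, *Podospora anserina*, can need about 350 µM for immediate depolymerization, retaining bundles at half that. The mechanism is unknown and reports conflict, so *Neurospora* needs its own measurement. Dissolve the powder at 33 mM in DMSO, allowing 350 µM with about 1.1% solvent. Expose the tubulin strain to fresh, crystal-free dilutions from 30 to 350 µM, roughly doubling each time, beside solvent controls. Treat the endosome strain with the lowest one that abolishes bundles before filming would begin.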